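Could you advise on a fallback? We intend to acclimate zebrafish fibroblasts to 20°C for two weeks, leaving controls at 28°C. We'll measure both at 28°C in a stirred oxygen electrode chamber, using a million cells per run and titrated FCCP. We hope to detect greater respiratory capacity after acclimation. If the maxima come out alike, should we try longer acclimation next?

I'd first look at the condition that both cultures must share, because a common test can suit one candidate and mask another's ability. Some fungal enzymes look inactive when screened with their usual partner, glutathione, probably through competition with the test substrate, yet work without it. Your chamber is set for the controls, so you might dismiss an acclimation that had succeeded.

Mouse adipocytes offer a precedent, still unexplained. After cool culture their basal rate is higher at either assay temperature, but their superior maximum can go unseen in the warm. Fish cells may differ, so keep the two weeks and measure both cultures at 20°C as well as 28°C, recalibrating the electrode for each. If masking is responsible, the maxima should separate at 20°C.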